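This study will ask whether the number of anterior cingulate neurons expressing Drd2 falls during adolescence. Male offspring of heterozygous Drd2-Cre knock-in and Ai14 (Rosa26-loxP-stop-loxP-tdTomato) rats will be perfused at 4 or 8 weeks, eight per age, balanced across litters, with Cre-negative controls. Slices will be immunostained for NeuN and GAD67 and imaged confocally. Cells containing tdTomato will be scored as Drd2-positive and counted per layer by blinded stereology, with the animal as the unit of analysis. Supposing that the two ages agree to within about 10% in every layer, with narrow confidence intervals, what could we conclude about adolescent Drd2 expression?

The thing to examine is what makes a cell red. Cre reporters were built to trace lineage: Cre removes the stop cassette once, and Rosa26 then drives tdTomato for the rest of the cell's life. Using one as an expression marker relies on cells that once expressed the gene continuing to do so. That can be reasonable for a stable cell identity, but it is exactly what your study is questioning.

A neuron that expresses Drd2 at four weeks and silences it at six will still be red at eight. If half the expressing neurons switched off, your count could stay entirely unchanged. It can rise through new recombination, but it can fall essentially only through cell loss. Blinding, stereology and Cre-negative controls cannot change that.

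Transient embryonic or early postnatal expression adds cells that were already Drd2-negative at four weeks. Their share is unknown and could distort the layer and GAD67 breakdowns, but even without any such cells, the design would miss an adolescent decline.

Agreement within 10% would therefore show that the population that has ever expressed enough Drd2-driven Cre to recombine is roughly stable, with little net recruitment or loss. It would not show that Drd2 expression is stable, because a large fall would give the same result. To answer your question, measure current Drd2 mRNA at both ages by single-molecule in situ hybridisation, with neuronal and GABAergic markers, counting positive cells and transcripts per cell. Keeping tdTomato alongside it would reveal the red cells that no longer express detectable Drd2.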